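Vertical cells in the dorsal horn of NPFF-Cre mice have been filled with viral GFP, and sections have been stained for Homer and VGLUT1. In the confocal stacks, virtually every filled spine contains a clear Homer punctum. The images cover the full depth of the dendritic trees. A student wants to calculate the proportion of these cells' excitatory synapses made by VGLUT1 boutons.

Mark the Homer puncta in filled spines and shafts with VGLUT1 hidden, then reveal it and score appositions.

If N synapses are each detected with probability d, the expected count is dN. On GRPR neurons, weak Homer staining pulls d well below one, which calls for viral PSD95-tagRFP. Here virtually every spine has a clear punctum, so d can be taken as close to one and the Homer count approximates N. It follows that the input fraction is VGLUT1-apposed Homer puncta divided by all marked Homer puncta, using the existing stacks.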